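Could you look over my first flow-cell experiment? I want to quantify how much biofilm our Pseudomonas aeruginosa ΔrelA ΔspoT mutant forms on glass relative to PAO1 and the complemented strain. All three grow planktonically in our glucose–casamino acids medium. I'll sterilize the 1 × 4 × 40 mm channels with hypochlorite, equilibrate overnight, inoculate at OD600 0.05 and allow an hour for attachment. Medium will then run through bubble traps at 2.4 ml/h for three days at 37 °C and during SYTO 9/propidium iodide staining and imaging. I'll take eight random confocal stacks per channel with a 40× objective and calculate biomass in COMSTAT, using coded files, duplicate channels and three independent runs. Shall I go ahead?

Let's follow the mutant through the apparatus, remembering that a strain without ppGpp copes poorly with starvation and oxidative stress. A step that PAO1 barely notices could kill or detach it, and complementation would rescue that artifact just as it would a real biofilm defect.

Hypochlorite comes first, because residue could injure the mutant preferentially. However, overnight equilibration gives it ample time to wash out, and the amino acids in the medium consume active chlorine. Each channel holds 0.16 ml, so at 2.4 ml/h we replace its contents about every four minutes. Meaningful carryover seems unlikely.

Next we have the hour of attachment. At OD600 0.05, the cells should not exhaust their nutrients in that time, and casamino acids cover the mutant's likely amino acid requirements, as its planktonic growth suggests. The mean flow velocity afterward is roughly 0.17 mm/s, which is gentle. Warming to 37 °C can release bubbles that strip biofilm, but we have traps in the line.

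By the time we image, what has separated attached cells from those merely lying on the glass? Only that same gentle flow, since the rate never rises. In a channel 4 mm wide and 1 mm deep, it exerts roughly a millipascal at the wall, so settled cells and loose aggregates could well stay put. Both living and dead ones will stain, and a confocal stack cannot tell us whether they are holding on.

This matters most if the mutant adheres poorly. It grows planktonically, so it can keep supplying loose cells that might account for much of its measured biomass, while adding proportionally little to PAO1's. We would risk understating the defect, or reporting colonization where there is hardly any. Neither coding nor replication would remove that bias.

We should go ahead with a faster flush added before staining. Using spare PAO1 channels, we raise the flow stepwise to find a rate and duration that clear drifting cells while leaving established structures intact. We apply exactly that flush to every channel with complete medium at 37 °C, then stain and image at 2.4 ml/h. What remains is our measure of biofilm, and clumps that wash away are reported as loosely associated cells.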